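Dear student,

A DNA-removal column is meant to leave an RNA sample free of DNA. With sputum it can fall short, probably because tough bacteria survive a buffer designed for human cells and keep their DNA shut away.

Botanists meet something similar when they spray hormone on sterile, hormone-deficient plants. Even the active form may restore almost no seed, perhaps because it cannot enter the buds. In each case a sound tool appears to be separated from its target. Now consider your plan.

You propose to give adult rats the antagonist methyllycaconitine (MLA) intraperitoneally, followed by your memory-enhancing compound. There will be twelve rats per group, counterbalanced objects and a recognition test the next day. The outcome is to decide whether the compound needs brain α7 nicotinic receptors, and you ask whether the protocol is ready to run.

Your tool and target also begin on opposite sides of a partition. The blood–brain barrier could shield the receptors as the bacterial wall seems to shield DNA, or the bud its anthers. Memory would still improve, and you would wrongly cross α7 off.

In mice, 10 mg/kg of systemic MLA may occupy only about 16% of brain α7 receptors, so failure to block settles nothing. Findings vary among laboratories, and for your rats this remains a suspicion to test.

Bacteria can be smashed with beads, but you need a blocker that crosses unaided. Please first measure forebrain occupancy by radioligand binding, in about four rats per dose, on your behavioral schedule. Include NS-6740, which can reach about 98% in mice at 10 mg/kg subcutaneously. Proceed with whichever nearly saturates the receptors, blocks a known α7 agonist, and alone changes neither memory nor exploration.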